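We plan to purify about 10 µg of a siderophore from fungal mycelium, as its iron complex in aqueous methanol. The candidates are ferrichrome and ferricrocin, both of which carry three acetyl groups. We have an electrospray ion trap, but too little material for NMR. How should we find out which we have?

Identifying close relatives with their metal attached can be awkward, because complexes may fragment alike even when the free ligands don't. In this family, that happens with cis and trans anhydromevalonyl isomers. Only after iron removal does the trans form stand out by expelling hydroxyornithine, while the cis form mainly sheds acyl groups.

That difficulty needs a side-chain double bond with two possible geometries, and acetyl groups have none. Your candidates differ by a serine in place of a glycine, which adds 30 Da. Infuse the iron complex as it is, in positive mode, and look for [M+H]⁺ near m/z 741.2 for ferrichrome or 771.2 for ferricrocin.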